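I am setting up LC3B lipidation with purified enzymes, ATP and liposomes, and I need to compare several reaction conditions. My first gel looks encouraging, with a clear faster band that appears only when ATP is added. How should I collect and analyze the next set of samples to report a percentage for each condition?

Separate the membranes first. Given ATP, ATG7 makes AMPylated LC3B, a soluble intermediate that can share LC3B-II's gel position and inflate your percentage. Both need ATP, so your current control cannot tell them apart. Add a tube without ATG3, where any remaining fast band points to the intermediate.

Before denaturing anything, spin at around 180,000 × g for half an hour. Remove all the liquid, make both fractions up to the same volume and load them equally. Report 100 × fast pellet band / total LC3B across both fractions.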